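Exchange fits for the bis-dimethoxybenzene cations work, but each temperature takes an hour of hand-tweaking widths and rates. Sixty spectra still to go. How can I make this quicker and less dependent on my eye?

I'd wrap your working simulation in a least-squares fit and run the series as a batch, using esfit with a custom function in EasySpin or least_squares in SciPy. The biggest gain comes from not letting width and rate vary freely together, since they compensate for each other. Fix the couplings and intrinsic widths from the matching monomer in the same solvent, measured at a few temperatures and interpolated. Without a monomer, take them from your slowest-exchange spectra.

For each spectrum, fit only log k and a small field offset, solving for amplitude and baseline linearly. Begin with a coarse scan of log k, say from 10^6 to 10^10 per second in steps of 0.1 decade, then refine the best point. Start at a temperature where the shape is most sensitive to exchange and work outwards, seeding each fit with its neighbour's result. If the fit locks onto the wrong hyperfine line, fit the integrated spectrum first and finish on the derivative. If simulation is slow, group equivalent protons and precompute a library over rate and width.

Test this on three or four spectra you've already fitted by hand, then let the rest run overnight, saving an overlay and residual for each. Your eye is then needed only to spot structured residuals. Refit with the width moved up and down by its uncertainty, perhaps 10%, for a more realistic error on k than the optimiser gives. Near the fast or slow limit, where the misfit curve goes flat on one side, report a bound and leave that point off the Eyring plot.

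If the monomer widths don't transfer, check whether they hide unresolved proton couplings, which hopping also averages. If so, exchange those protons explicitly, using ENDOR values if needed, refit the monomer's residual width, and see whether k changes. Otherwise, fit each compound's series globally, with width a smooth function of temperature and k free at each one. Impose an Arrhenius or Eyring law only after the individual rates support it, because it can hide real curvature.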